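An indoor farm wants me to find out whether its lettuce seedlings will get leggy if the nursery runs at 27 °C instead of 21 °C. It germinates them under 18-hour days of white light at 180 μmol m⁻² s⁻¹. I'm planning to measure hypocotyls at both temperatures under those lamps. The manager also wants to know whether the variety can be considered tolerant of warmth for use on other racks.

I have two questions here. For the existing nursery, testing under its own lamps is exactly right. For other racks, that result could mislead me.

In Arabidopsis warmed from germination, bright long days or bright continuous light nearly erase warm elongation. The same genotype stretches strongly in dim continuous light or bright 8-hour days. Short seedlings can therefore reflect the lighting, even in a very responsive plant. I don't know that lettuce follows this pattern, so I need to check.

I'll grow it at both temperatures under 180 and 10 μmol m⁻² s⁻¹, keeping the 18-hour day. The dim value is borrowed from Arabidopsis, and even there its benefit isn't established under day/night cycles. If the bright trays respond weakly, I'll also retest at 180 in 8-hour days. I'll report millimeters with the percent increases, because dim controls may already be tall.

I'll approve 27 °C only for lighting under which I've measured acceptable lengths, and I won't call the variety tolerant from bright long days alone.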